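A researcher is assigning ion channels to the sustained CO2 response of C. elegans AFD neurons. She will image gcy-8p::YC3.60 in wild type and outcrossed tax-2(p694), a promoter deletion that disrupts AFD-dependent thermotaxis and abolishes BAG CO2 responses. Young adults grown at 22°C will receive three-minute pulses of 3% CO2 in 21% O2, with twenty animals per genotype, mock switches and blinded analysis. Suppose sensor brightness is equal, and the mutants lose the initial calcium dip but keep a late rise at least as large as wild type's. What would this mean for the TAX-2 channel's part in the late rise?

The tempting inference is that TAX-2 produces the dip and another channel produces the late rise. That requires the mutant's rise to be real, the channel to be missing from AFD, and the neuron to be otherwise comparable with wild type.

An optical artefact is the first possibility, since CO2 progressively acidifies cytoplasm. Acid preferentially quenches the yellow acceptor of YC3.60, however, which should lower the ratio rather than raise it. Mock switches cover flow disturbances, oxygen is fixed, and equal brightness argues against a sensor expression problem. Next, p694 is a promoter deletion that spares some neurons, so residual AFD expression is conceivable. Nothing she has measured rules this out. A reduced supply of channel might spoil thermotaxis and the dip yet support a slower response, so a surviving rise would leave TAX-2's part unresolved. Only complete removal tests requirement.

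She should therefore add a true null, tax-2(ot25), and measure each response phase separately before crediting another channel. Reasoning cannot predict that outcome, but the little experimental evidence available indicates that the null lacks the late rise, whereas p694 enhances it. Why they differ is unknown, but relying on p694 alone clearly risks a false claim of independence. The null also tends to weaken gcy-8 expression, so she should confirm that a wild-type-sized rise would exceed the noise in those dimmer recordings before calling it absent.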